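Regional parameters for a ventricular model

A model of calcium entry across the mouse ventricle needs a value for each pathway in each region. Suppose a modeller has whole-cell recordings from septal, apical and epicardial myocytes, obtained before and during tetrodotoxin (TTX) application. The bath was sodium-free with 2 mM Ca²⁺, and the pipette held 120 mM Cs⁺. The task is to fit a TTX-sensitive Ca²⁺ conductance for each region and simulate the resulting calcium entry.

These recordings cannot supply the conductances. Cs⁺ slightly permeates cardiac Na⁺ channels, and TTX blocks its exit along with Ca²⁺ entry:

I(control) − I(TTX) = inward Ca²⁺ current + outward Cs⁺ current.

In mouse left ventricular apex, the outward term can hide the inward one entirely, so a fit could assign zero conductance where calcium does enter. Internal K⁺ also permeates.

Record again with impermeant N-methyl-D-glucamine (NMDG⁺) inside. Use 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, adjusted to pH 7.3 with HCl, and exclude Cs⁺, K⁺ and Na⁺ from both pipette and bath. From −100 mV, step to voltages between −90 and −25 mV in 5 mV increments. Repeat in at least 10 µM TTX, subtract, and divide by capacitance, keeping solutions identical across regions.

Support for this substitution comes from few mouse septal and apical cells at room temperature, so examine each cell before fitting. Any remaining outward difference current calls for longer dialysis and a check for drift.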